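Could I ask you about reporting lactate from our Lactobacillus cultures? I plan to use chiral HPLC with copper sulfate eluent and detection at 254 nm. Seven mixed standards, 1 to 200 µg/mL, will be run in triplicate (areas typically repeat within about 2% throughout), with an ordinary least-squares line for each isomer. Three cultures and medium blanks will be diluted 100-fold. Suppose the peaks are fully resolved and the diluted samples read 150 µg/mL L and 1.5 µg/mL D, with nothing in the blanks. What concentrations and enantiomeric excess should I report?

Taken at face value, multiplying by 100 gives 15 g/L L-lactate and 0.15 g/L D-lactate, and the enantiomeric excess is 148.5/151.5, or 98.0%. The L reading sits comfortably within the calibration. The D reading is near the bottom, though, so I want to think about how well the line is anchored there.

A constant 2% scatter means about 4 µg/mL at your top standard but only 0.02 µg/mL at the bottom. Ordinary least squares treats those points as equally precise, so ordinary noise in the high standards can move the intercept by much more than the low standards would justify. How much? With a typical spacing of seven levels in triplicate, I estimate an intercept uncertainty of roughly 0.3 µg/mL. That is negligible against 150, but about 20% of 1.5, and it could go in either direction.

Would anything you already have reveal that? The R² would still look excellent, and clean blanks only show that there is no background peak. The three cultures could also agree closely, because they all share the same line and hence the same error.

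So it matters for D. A true value of 1.2 to 1.8 µg/mL would mean 0.12 to 0.18 g/L in the culture. The excess is more forgiving, moving only between about 98.4% and 97.6%.

Fortunately, you need no extra injections. Refit the same data with 1/x² weighting, which suits constant percentage scatter, and check that the lowest standards back-calculate to within a few percent of nominal. Then recalculate each culture and take the mean and standard deviation.

You can report about 15 g/L L-lactate and an excess of about 98% L. Take the D concentration, and any decimal place on the excess, from the weighted fit, since 0.15 g/L is only a rough figure until then.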